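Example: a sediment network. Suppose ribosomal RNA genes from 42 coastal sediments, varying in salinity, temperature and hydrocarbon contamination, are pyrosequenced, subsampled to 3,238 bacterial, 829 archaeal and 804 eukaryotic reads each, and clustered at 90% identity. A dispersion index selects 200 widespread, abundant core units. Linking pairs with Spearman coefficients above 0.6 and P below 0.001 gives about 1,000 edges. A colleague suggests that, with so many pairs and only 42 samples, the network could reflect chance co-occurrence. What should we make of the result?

Each pair tested offers another opportunity for a chance correlation, and 200 units make 19,900 pairs. If all were unrelated, P below 0.001 would admit about 20 edges. The coefficient cutoff is stricter still: with 42 independent samples, 0.6 corresponds to a P of roughly 0.00003, so we would expect about one chance edge or fewer. Using widespread, abundant units also limits erratic correlations from mostly zero counts.

Against 1,000 observed edges, chance is therefore negligible. The network shows real co-occurrence structure among the core taxa, and we can go on to identify its clusters and relate them to salinity, temperature and contamination.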